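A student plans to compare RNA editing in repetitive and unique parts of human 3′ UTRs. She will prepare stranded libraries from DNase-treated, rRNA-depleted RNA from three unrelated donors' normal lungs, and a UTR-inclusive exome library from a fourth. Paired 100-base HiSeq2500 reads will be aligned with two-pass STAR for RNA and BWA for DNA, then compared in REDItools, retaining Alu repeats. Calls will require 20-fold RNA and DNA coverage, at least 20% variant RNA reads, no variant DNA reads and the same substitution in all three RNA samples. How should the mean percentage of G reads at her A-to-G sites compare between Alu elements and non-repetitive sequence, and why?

Calling edits from RNA–DNA differences was developed for RNA and DNA from the same individual. It relies on an A-only DNA result showing that the RNA donor has no genomic G. Here the exome describes a fourth person, so an inherited variant passes whenever all three RNA donors carry G and the DNA donor is AA.

Requiring three donors removes rare variants but not common ones. At a G allele frequency of 0.5, the chance of that genotype combination is 0.75³ × 0.25, or about 10%. Thousands of adequately covered common A/G polymorphisms could therefore give, roughly, hundreds of false sites. Heterozygotes show about 50% G and homozygotes 100%, averaging around two-thirds among carriers.

The effect differs between the two sequence classes. Inverted Alu pairs form the long double-stranded RNA that ADAR favours, so true sites are plentiful and should dominate the Alu calls. Most are weakly edited, and those passing the filter will crowd towards the 20% cutoff. In non-repetitive UTR sequence, reproducible editing above 20% is rare, so polymorphisms will probably dominate.

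Sequencing errors are negligible by comparison, since they will seldom produce the same change in 20% of reads from three libraries. Misalignment can recur across samples, but paired 100-base reads place most Alu fragments uniquely, making it unlikely to determine the ranking.

The mean G percentage should therefore be higher in non-repetitive sequence, roughly 55–70% against 30–45% in Alus, because the non-repetitive calls largely measure genotype rather than editing. Values clustering near 50% and 100% in individual donors, with similarly numerous G-to-A calls, would reveal this. To compare actual editing, she should sequence DNA from each RNA donor, or at least exclude known polymorphisms.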